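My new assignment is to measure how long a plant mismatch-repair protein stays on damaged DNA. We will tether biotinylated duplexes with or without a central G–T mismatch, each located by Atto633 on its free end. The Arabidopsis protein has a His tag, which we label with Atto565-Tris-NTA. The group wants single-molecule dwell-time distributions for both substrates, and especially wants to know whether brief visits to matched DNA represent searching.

Before I call any visit searching, I need to know that it involves DNA. Atto633 has been reported to stick to our protein label. Those contacts would enter my dwell-time histograms at the right coordinates, and blank regions would give no warning. Bleaching would only darken the dye while leaving its remnants in place.

I'll therefore make the dye removable, with a unique restriction site about six bases from the labeled oligonucleotide's 5′ end, well clear of the protein's footprint. I'll map both substrates and fiducial beads gently, then digest in the dark without moving the stage. A pilot with a no-enzyme control will tell me when spot loss plateaus, and staining a spare chamber will confirm that the duplexes remain. After washing and correcting drift, I'll exclude spots that still shine, start recording, and add protein, timing visits at the saved positions.

The size of this effect isn't established. I'll expose cut and uncut matched DNA to labeled protein and to free label, and stop digesting if event frequencies and durations agree.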